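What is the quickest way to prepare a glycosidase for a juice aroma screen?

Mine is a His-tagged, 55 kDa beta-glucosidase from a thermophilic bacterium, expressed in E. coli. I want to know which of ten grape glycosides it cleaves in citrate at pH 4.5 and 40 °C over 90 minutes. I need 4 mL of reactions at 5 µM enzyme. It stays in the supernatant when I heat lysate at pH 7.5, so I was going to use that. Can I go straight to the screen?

First test whether the enzyme stays dissolved in the actual assay. Hold an aliquot at 5 µM, pH 4.5 and 40 °C for 90 minutes, centrifuge it, and compare supernatant and pellet by SDS-PAGE. Also confirm cleavage of a known substrate.

A preparation that survives heating at neutral pH can largely precipitate in acid, so good substrates appear untouched. No gel or protein measurement made before acidification will show this. The evidence is slight, coming from one archaeal reductase, and the cause is unproven. If your pilot passes, use the heated material. If it fails, leave out the heat and do the following.

1. Work out your requirement as mg = µM × mL × kDa / 1000. Yours is 5 × 4 × 55 / 1000, or 1.1 mg, plus extra for checks and losses. Size the culture from your own expression yield.
2. Lyse fresh cells for an hour at 37 °C in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Bind the extract to a little cobalt or nickel resin and wash with neutral buffer. This removes most host material without heating the enzyme.
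4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Eluting straight into acid can reduce recovery. EDTA brings stripped metal along and is unsuitable if your enzyme needs a chelatable metal. About 240 mM imidazole also works, but desalt it or check that it does not disturb product derivatization or recovery.
5. Introduce the citrate only when assembling reactions. Measure the final pH, because the eluate also buffers.
6. Repeat the solubility and turnover check on this preparation before screening, since purification cannot guarantee that your enzyme tolerates pH 4.5.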